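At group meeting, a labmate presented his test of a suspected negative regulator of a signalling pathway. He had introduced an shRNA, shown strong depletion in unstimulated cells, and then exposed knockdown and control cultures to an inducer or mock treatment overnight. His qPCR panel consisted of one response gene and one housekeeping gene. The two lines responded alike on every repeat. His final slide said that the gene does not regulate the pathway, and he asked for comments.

The panel needs one more assay, for the silenced gene itself. An inducer can bring an shRNA target back toward normal levels within 24 hours, even when it has no effect on that gene in control cells. The cultures then grow more alike during the experiment, and a real regulator can appear to do nothing on every repeat.

He should return to the harvested RNA and measure the target in both lines, with and without inducer. After subtracting housekeeping Cq from target Cq to obtain ΔCq, he should work out 2^−(ΔCq_knockdown − ΔCq_control) within each treatment. A value of 0.1 means that 90% knockdown remains, whereas a value near 1 means that it has gone.

If the induced samples have lost their knockdown, the slide should say "inconclusive", and the next experiment should use a knockout or acute inhibitor. Another hairpin could suffer the same problem. If message and protein remain low throughout treatment, he can weigh saturation, bypass, redundancy or a true lack of effect. How often targets recover is unknown, so his own samples must decide.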